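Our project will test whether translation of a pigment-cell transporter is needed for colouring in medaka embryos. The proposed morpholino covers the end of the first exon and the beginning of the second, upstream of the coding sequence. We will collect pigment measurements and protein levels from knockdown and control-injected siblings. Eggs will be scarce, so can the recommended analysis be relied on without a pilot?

The reasoning and controls can be adopted now, but this oligo's behaviour must be measured. Protein loss cannot distinguish blocked translation from disrupted splicing in any species. Junction-spanning morpholinos can cause intron retention with only about 12 consecutive bases paired. That finding rests on little evidence, from Xenopus laevis, and offers no threshold or prediction for medaka.

We will map the target genomically and first verify our primers on control material. At the pigment-scoring dose, RT-PCR will span the intervening intron, with an intronic primer added if it is long. If exon 2 is internal, flanking primers will test for skipping.

DNase treatment, reactions without reverse transcriptase and required enrichment over siblings need no pilot to justify them, because DNA and normal precursors imitate retention. We will sequence enriched products and quantify normal message against a reference, since abnormal transcripts may decay. A non-overlapping morpholino and paralogue splicing assays will address specificity.

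Enriched abnormal RNA will indicate splice blocking, possibly alongside translation blocking, while reduced normal RNA alone will remain inconclusive. We will reserve embryos from the first injections for these checks before naming a mechanism.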